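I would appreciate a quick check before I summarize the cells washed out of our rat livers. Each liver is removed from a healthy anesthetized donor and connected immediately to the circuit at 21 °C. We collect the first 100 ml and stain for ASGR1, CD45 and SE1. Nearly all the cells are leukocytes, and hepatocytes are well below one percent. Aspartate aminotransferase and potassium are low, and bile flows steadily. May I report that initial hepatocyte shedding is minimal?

Yes, you may. A low hepatocyte share in the first effluent is misleading when a liver has undergone long cold storage, because severely injured organs release their intact hepatocytes later. Those livers need grading from perfusate accumulated over the full recirculation. Yours go straight from donor to circuit, so there is no storage injury to hide. A washout dominated by leukocytes is expected from fresh livers, and your chemistry and bile flow agree with that reading.

Use the samples you have. Confirm that cells were concentrated and stained within an hour, and gate whole nucleated events. Count ASGR1-positive cells that lack CD45 and SE1 as presumed hepatocytes, divide by all nucleated cells and multiply by 100. Give each liver's percentage and absolute count, followed by the group mean and spread.

State that the values describe the first 100 ml from immediately perfused organs, and include your temperature and pressure limits. You do not need to add three hours of recirculation to answer this question.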